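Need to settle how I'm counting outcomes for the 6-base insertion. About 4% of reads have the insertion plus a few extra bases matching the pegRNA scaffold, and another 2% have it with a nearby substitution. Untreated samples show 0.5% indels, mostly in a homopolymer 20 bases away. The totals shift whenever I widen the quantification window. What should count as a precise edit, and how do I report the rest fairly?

Count a read as precise only if it has the exact 6-base insertion and no other change within a fixed window. Span the nick, the whole template and any second nick, plus about 10 bases each side, and apply that window to every sample.

Report precise edits, scaffold-containing insertions (4%), insertions with substitutions (2%), other indels and unedited reads as exclusive categories, all divided by total aligned, quality-filtered reads. Check the substitution against untreated cells, since a pre-existing variant shouldn't disqualify a read.

The homopolymer indels are probably PCR or sequencing slippage, and wider windows collect more such noise. Mask that run in all samples unless treatment increases its indels, and say so. Show the untreated 0.5% alongside without subtracting it, and include one wider-window analysis as a supplement.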